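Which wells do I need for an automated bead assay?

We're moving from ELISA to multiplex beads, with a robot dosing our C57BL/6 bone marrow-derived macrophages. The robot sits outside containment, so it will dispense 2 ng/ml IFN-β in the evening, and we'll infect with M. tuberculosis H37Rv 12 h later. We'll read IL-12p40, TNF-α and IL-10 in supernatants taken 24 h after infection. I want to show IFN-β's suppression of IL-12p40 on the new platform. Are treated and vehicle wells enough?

Best answer: You also need wells dosed at infection, because your evening dose will push IL-12p40 up. In these cells, 2 ng/ml IFN-β removes roughly two-thirds of the p40 when it arrives with the bacteria, but increases p40 when it arrives 8 or 12 h ahead. TNF-α flips too, with a smaller increase. Reading the supernatant on beads doesn't change what the cells secreted.

Your IL-10 bead won't warn you, since IL-10 goes up on both schedules. Early IFN-β might prime the response to bacteria or dull the response to IL-10, but the explanation is unsettled.

Have the robot dose one set of wells at −12 h and, if you can, another at −8 h. Dose a third by hand at infection. Give each set its own infected vehicle wells, dispensed the same way, and keep medium changes identical. Infect everything together, harvest 24 h later, and divide each treated concentration by that of its own control.

Report the schedules separately, and use the wells dosed at infection for your suppression figure.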